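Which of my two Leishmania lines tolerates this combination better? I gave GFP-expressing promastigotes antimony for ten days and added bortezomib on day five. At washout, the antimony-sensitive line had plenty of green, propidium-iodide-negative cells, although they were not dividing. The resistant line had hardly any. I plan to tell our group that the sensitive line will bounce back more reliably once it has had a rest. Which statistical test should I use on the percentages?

No test on those percentages establishes recovery. Arrested promastigotes can retain GFP and exclude dye yet never divide again, whereas a handful of competent cells can repopulate an apparently empty flask. Your ranking could be reversed.

Follow independent, washed cultures of both lines in drug-free medium, alongside antimony-only controls. Look weekly for motile, multiplying cells and confirm positives by passage. For each line and schedule, report the fraction regrown by a fixed day, with a binomial interval, and compare those fractions. Keep the negatives longer, because recovery can take five weeks.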